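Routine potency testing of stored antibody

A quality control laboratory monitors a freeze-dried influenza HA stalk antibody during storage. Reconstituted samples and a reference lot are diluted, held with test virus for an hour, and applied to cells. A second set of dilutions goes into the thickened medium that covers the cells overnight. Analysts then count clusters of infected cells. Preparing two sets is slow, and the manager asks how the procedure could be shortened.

The second set looks expendable, since stalk antibodies block fusion at entry. It is nevertheless the one to retain. A cluster appears only if infection spreads, and antibody in the overlay can prevent this after entry has occurred. Without it, the EC50 may rise severalfold to more than tenfold, making sound material appear degraded against its specification. Omitting preincubation may change almost nothing.

In the shorter procedure, virus alone is adsorbed for one hour at 37°C and replaced with 0.5% Avicel containing antibody at the full test concentration. After 16 to 20 hours, cells are stained for nucleoprotein and clusters of at least five are counted. The EC50 comes from fitting 100 × (1 − treated count / untreated count) against log concentration.

This shortcut has limited supporting evidence and needs verifying for each product. Run the existing, overlay-only and washout procedures together, at least in triplicate, taking washout to about 100 times the usual EC50. Adopt the shortcut if its EC50 divided by the existing procedure's is near one, within replicate variation.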